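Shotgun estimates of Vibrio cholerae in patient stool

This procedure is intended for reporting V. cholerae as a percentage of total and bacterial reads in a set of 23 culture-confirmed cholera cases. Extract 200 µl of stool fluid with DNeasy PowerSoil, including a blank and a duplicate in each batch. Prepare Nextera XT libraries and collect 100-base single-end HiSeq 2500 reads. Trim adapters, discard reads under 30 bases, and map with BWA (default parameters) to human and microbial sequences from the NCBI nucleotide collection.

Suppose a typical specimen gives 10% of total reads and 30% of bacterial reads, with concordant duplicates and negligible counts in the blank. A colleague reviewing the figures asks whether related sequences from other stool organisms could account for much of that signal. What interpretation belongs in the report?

The colleague's concern has a real basis. Ribosomal RNA genes, some conserved housekeeping sequences and mobile elements are shared across species, and BWA places a read with equally good matches at one of them arbitrarily. Short reads are especially ambiguous, and a database rich in V. cholerae entries can attract them. Neither blanks nor duplicates would reveal this, since the error would be reproducible and would come from the stool itself.

The question is one of scale. To explain even half the signal, misassignment would have to capture 15% of all bacterial reads. Ribosomal operons make up roughly 1% of a typical bacterial genome, and shared mobile elements usually add little. Across most of their genomes, gut anaerobes and even E. coli differ too much from V. cholerae for 100-base reads to align well, and their own sequences are in the database to provide better matches. As a rough estimate, misassignment might contribute a percentage point or less. That could matter for a trace detection, but hardly at 30%.

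A very close relative, such as V. mimicus, could cross-map more extensively. However, it would have to be abundant in most of these patients, which is implausible in culture-confirmed cholera, where purging depletes the resident flora and sheds V. cholerae in large numbers. The existing alignments offer an easy illustration: mapped to one reference, a true signal covers both chromosomes broadly, whereas borrowed reads pile up at a few loci.

The report should state that V. cholerae is a major component of the typical specimen, at about 10% of total reads and 30% of bacterial reads, and that related sequences are very unlikely to explain much of this. The figures should be described as shares of sequenced DNA, since they do not directly measure cell proportions or organisms per millilitre.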